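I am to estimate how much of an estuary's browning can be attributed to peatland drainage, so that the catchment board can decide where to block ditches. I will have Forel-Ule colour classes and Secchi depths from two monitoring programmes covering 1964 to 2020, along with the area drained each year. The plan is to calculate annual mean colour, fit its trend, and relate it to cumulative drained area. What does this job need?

The attribution is only as good as the colour series, so I need to know first whether brown water would have been recorded as brown in every year. The scale combines two sets, Forel (classes 1-11, blue to green) and Ule (12-21, yellowish to brown). Old records can go years with almost nothing in the second set, even in turbid water. Cumulative drainage only rises, so it would correlate with the later arrival of high classes, whatever brought them. The evidence for such gaps is thin and comes from coastal monitoring, so I have to look at these programmes myself.

I'll start by removing values outside 1-21. That won't expose a gap, since the remaining values are all valid. An overall correlation with Secchi depth won't clear the record either.

Then comes the table that matters. For each programme and year, I'll count samples with a Secchi depth of 2 m or less, and how many of those reach class 12. I want the point where high classes become consistent, because a stray early one doesn't show routine use.

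If they occur throughout, a missing Ule set is unlikely and I can proceed. If turbid samples are scarce, the table tells me little. If many turbid samples yield almost no high classes for years, I'll ask for equipment records. Crews may seldom have used the Ule set, or the water may really have been greener. My counts can't distinguish these or size any bias, and logs that never mention equipment settle nothing.

With an unexplained gap, I'll try the fits with and without the whole suspect period. The shorter fit could omit real change and doesn't prove the later years sound. Secchi depth could answer a question about clarity, once I've checked for whole-metre rounding that can hide change at 1-2 m, but it can't establish browning.

So the table comes first. If it shows a gap that records can't settle, the board gets both fits, with browning across that boundary and its attribution to drainage reported as unresolved.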